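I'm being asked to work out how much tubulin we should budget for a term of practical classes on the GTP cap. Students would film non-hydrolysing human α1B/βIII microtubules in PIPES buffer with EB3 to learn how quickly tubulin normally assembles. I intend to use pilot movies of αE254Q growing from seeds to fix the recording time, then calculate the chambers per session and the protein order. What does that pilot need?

The whole budget depends on the pilot growing at a normal pace, and pure αE254Q won't. It would reach my target length in about two thirds of the wild-type time, with nearly triple the nucleation and extra curvature under EB3. I'd be scheduling classes around an artifact. Making αE254N 80% of the tubulin essentially removes those differences. I'll time the pilot with 2 µM αE254Q, 8 µM αE254N and 1 mM GTP, count the chambers from that, and order four times as much N as Q.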